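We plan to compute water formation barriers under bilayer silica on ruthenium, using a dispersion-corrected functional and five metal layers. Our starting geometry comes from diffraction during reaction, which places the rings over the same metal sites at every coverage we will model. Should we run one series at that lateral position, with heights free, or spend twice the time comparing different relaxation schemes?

The usual concern with such a film is missing van der Waals attraction, but your functional includes it.

What catches my eye is that you are prescribing where a loosely held layer sits. When that position is unknown, a constraint turns a guess into part of every energy. Under silica, pinning versus sliding can change a barrier by about 0.7 eV, apparently by altering whether the transition state lies beneath a ring center. That uncertainty would call for both pinned and fully relaxed pathways.

Your diffraction, however, establishes the registry during reaction and across your coverages, so there is no guess to bracket. Run the single series. Fix x and y of the film atoms at the measured registry, leave z free, and relax the adsorbates and upper metal layers as you find each path.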